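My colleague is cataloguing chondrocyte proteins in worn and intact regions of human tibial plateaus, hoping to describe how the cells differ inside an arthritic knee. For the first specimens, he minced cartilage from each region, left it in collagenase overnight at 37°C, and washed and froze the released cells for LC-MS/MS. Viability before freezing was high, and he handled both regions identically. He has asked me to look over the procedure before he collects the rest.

A proteome from cells isolated alive records their response to isolation along with their life in the joint. Expect hundreds of proteins to shift, mostly upward, including stress proteins and cholesterol synthesis enzymes. High viability offers no protection, and identical handling may not cancel the effect, since worn and intact regions could respond differently. A quicker digest with cycloheximide would still allow signaling and protein breakdown.

He has no use for live cells, so I recommend one change. He should fix the freshly cut fragments in 0.1% paraformaldehyde for 2 hours at 4°C. After a PBS wash, an hour in 0.1% pronase and a night in 0.1% type I collagenase, both at 37°C, will release cells that still provide roughly 7,000 quantifiable proteins.

He can verify this by dividing a few specimens and fixing before or after digestion. Early fixation should preserve BNIP3 and leave much less HMOX1. The existing pellets should be analyzed separately, and even the new ones will only approximate the native state, especially for surface proteins.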